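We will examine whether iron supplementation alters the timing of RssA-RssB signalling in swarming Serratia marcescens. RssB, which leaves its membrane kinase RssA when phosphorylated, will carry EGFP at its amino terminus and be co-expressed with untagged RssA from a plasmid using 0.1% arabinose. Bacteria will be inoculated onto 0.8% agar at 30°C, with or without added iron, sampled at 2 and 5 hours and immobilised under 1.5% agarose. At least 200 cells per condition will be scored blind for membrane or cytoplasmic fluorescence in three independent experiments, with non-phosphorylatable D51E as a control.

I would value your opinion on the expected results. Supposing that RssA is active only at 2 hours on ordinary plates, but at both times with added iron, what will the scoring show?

Let's start by mapping activity onto location. When RssA is active, it phosphorylates RssB, which lets go and moves into the cytoplasm. When RssA is inactive, RssB stays docked and we see a fluorescent outline. We then need to ask whether anything besides phosphorylation could differ between our samples and change that picture.

The first candidate is the amount of protein. Between 2 and 5 hours the cells grow and induction continues, and iron might alter both, so expression need not cancel between conditions. If EGFP-RssB greatly outnumbered its docking sites, or much of the EGFP were cleaved off, we would see cytoplasmic signal whatever the kinase was doing. However, we are co-expressing RssA from the same plasmid, so the partners should rise broadly together. To mimic the iron effect, we would need a large imbalance specifically in the iron-treated cells at 5 hours. That is unlikely, and D51E sampled under the same conditions would reveal it by turning cytoplasmic too.

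We should also consider D51E itself, since glutamate substitutions mimic phosphorylation in some response regulators. That is far from universal, and the expectation for a non-phosphorylatable RssB is that it stays docked. Even an unexpected result there would affect the usefulness of the control without changing where wild-type RssB goes.

Finally, moving cells under agarose changes their surroundings, so signalling could drift. Erasing the contrast would require most cells to reset before we image them, which prompt imaging with matched handling makes unlikely.

On ordinary plates, we should therefore score mostly cytoplasmic cells at 2 hours and mostly membrane-localised cells at 5 hours. With added iron, we should score mostly cytoplasmic cells at both times, while D51E should remain at the membrane throughout. We expect majorities with some mixed cells, and the informative difference between treatments will be at 5 hours.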